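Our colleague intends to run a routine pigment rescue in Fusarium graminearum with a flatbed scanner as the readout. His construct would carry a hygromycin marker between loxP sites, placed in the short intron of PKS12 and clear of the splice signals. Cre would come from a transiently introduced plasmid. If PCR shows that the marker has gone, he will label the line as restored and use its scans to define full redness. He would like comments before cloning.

The insertion site needs to change. Whichever marker is used and however Cre is delivered, excision leaves the same 34 bp loxP site. In this short intron, the scar can substantially impair pigment production although the donor, branch point and acceptor remain. His PCR would look correct, and the scanner would then be calibrated against a weakened line.

He should place the cassette just upstream of the start codon, starting at a distance of 7 bp. A full cassette there switches the gene off, and the scar it leaves allows much better recovery.

Full redness should be defined by the wild type. Results on scar effects differ between labs, so he should also measure his own recovery, growing equal plugs of confirmed excisants, the disrupted parent and the wild type on one batch of medium. Daily scans will capture a delay that a single late image could miss.

I recommend cloning the upstream version. He should expect colour to largely return and label the line restored when it does, or try another site if it falls short.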